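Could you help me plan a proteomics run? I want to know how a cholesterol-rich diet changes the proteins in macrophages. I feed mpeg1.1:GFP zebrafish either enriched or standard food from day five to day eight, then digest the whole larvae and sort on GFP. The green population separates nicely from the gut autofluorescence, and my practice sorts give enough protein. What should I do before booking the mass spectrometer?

First find out which cells you are collecting. Larval neutrophils, metaphocytes, NK-like cells and dendritic-like cells make *mpeg1.1* too, so your clean gate includes them. A diet that changes their numbers would appear to change macrophage proteins.

Breed in a red *mfap4* reporter and pilot a double-positive sort. This fix is plausible but needs testing: look for reduced *lyz*, *cldnh*, *eomesa* and especially *flt3* by qPCR against your current sort, then count residual contaminants by single-cell sequencing. If it passes, keep identical gates for both diets. Otherwise, report the proteome of mpeg1.1-positive cells.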